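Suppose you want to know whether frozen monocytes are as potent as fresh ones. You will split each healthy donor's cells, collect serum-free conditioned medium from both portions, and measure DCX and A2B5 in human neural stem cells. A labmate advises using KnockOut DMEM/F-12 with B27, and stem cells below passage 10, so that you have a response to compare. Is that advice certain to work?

For healthy-donor monocytes acting on the embryonic stem cell-derived line in which this is known, yes. Under those conditions, both markers rise.

Each half of the advice matters. Put that line in Neurobasal with B27 and neither marker moves, although KI67 still falls. Use it at passages 20–30 and you keep the DCX rise but lose the A2B5 rise. You could then call fresh and frozen monocytes equivalent simply because neither could shift your readout.

Whether monocytes keep their activity after freezing is what you have to find out. And if your neural line is a different one, begin by running both bases side by side, with a known differentiation inducer.

So condition for 48 hours at 2 × 10^5 viable CD14+ cells per 200 µl. Apply 5%, 12.5% and 25% against identically incubated cell-free medium, change 80% on day 4, and count total and positive cells on day 8. Take your labmate's advice, and judge the frozen portion only against a fresh portion that gives a clear rise.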